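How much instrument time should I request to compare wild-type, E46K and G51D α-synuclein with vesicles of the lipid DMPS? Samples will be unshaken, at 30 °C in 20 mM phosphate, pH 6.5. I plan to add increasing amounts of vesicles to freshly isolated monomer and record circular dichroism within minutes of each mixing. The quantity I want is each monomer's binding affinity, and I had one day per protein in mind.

A day each is fine. These variants need 400-hour runs when you rank their eventual fibril-dye signals on DMPS, because E46K and G51D start below wild type and overtake it much later. You are measuring monomer binding within minutes, so that later aggregation does not enter your answer.

Titrate as usual, subtract the matching vesicle blanks and follow helix formation at 222 nm. Fit the signal against lipid concentration with a binding model to obtain affinity and lipids per protein, using your normal replicates. Request the three days.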